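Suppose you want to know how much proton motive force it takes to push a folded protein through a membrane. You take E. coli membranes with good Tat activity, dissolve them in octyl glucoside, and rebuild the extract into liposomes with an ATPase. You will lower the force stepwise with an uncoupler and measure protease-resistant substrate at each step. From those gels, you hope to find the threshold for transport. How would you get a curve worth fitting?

Transport in these vesicles depends on a glycolipid, MPIase, that is poorly recovered during reconstitution. Its water-loving sugar chain is probably to blame. However active your original membranes were, you can build a healthy gradient and see essentially nothing move. A flat line has no threshold.

So keep the detergent and put the glycolipid back. Make liposomes in which purified MPIase and dioleoylglycerol each amount to a quarter of the phospholipid. Let them contribute one fifth of the final phospholipid, and you have 5% of each. Fuse them with your proteoliposomes by three passes of freezing, thawing and sonicating, and then extrude.

Now, which band do you measure? Include the protected precursor, because crossing the membrane does not guarantee cleavage here. Divide by input, allowing for loading, and plot that against the measured force.

Before fitting, verify that detergent abolishes protection and that a twin-lysine substrate stays outside. These findings come from a single laboratory, so try omitting MPIase too. Hold dioleoylglycerol constant throughout, since it stabilizes the very force you are studying.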